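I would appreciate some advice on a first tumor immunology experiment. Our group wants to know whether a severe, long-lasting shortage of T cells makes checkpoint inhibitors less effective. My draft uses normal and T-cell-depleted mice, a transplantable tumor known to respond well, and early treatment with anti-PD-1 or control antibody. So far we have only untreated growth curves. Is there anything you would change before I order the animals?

I would change the early treatment. A small, immunogenic tumor may need so few T cells that depleted mice respond too, and you could wrongly decide that their deficit is harmless. Spend your effort on finding conditions where T-cell supply matters.

First, establish the model. Inject C57BL/6 mice intraperitoneally with 200 µg anti-Thy1.2 a week ahead of thymectomy, and prepare sham controls. After six weeks of recovery, confirm that T-cell counts are below a fifth of normal. Implant 100,000 MC38 cells subcutaneously in the thigh.

Second, try anti-PD-1 alone versus isotype in both hosts over a range of starting sizes that includes 100–200 mm³. Experience with these larger tumors is mixed even in normal mice, so you need your own answer. If the hosts respond differently, no additional therapy is needed.

Third, if they do not, add chemoradiotherapy. Where advanced tumors resist antibody alone, this can bring out a benefit in controls that severely lymphopenic mice lack. The likely reason is that released antigen calls for more T-cell expansion than they can supply. Randomize when length × width²/2 reaches 100–150 mm³. That day, day 0, deliver 12 Gy locally with body shielding and one 4 mg/kg intraperitoneal dose of cisplatin to every mouse. Give the assigned antibody intraperitoneally at 10 mg/kg on days 2, 5 and 8.

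Fourth, run this at pilot scale, because the evidence is slim. Shams should show a temporary growth delay that anti-PD-1 clearly improves. No improvement makes the comparison uninformative, while equal improvement in both hosts calls for a more demanding setting.

Fifth, record volumes three times weekly until the approved humane endpoint. Test host × treatment × time in a mixed model of log volume. Significance in only one host does not establish a difference between them.

Finally, sample separate mice on days 6, 9 and 12. Divide tumor CD8 counts by PD-1 status, and count CD44-positive, PD-1-positive CD8 cells per draining node, since percentages can mislead. Publish every setting, and tie each conclusion to its regimen.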